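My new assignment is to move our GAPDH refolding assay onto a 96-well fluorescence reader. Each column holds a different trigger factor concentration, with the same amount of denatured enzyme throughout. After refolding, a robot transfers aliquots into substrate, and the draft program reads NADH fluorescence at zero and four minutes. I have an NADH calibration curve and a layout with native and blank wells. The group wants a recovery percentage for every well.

The usual two-point reading assumes a constant rate, and these wells are unlikely to have one. Trigger factor comes along in the transfer and recaptures subunits that are essentially folded, postponing tetramer formation. Four minutes could fall entirely within the lag, penalizing the high-chaperone columns most.

I will switch to kinetic mode, starting right after transfer and reading about every 15 seconds, with fewer wells per run if necessary. The most concentrated column will set the duration. I will provisionally allow an hour and confirm that its rate levels off. Enzyme and dilution must match across wells, substrate must last, and fluorescence must stay within the linear calibration range.

My script will scan each well with a rolling regression and select its own steepest sustained linear interval. Recovery is 100 times that slope divided by the corresponding native slope, with the blank slope subtracted from both. The fitted line's crossing of the starting fluorescence gives the lag. Wells that are still accelerating get a longer run, and those limited by substrate or product get flagged as lower bounds.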